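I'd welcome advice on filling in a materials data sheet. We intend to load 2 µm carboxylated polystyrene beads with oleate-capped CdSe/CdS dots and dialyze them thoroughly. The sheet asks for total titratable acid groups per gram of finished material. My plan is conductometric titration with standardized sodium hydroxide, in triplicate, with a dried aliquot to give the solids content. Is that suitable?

Yes, it is. Titration misleads when it is used to predict how much amine such beads will couple, since dot loading lowers coupling while the acid count goes up. Your sheet asks for the acid count itself, and every titratable group belongs in it, whether or not an amine could reach it.

Run your triplicates on the dialyzed suspension and find the base consumed by the acid groups from the breaks in each conductivity curve. Multiply that volume by the base concentration, divide by dry mass, and enter the mean and spread as total acid groups per gram.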